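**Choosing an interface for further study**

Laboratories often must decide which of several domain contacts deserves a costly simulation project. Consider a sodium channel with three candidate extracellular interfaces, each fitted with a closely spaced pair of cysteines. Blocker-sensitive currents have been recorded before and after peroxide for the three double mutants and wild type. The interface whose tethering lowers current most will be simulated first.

A ranking is only as sound as the effect sizes behind it. Peroxide can inhibit strongly through a single unpaired cysteine, possibly by oxidizing it to a form that DTT cannot reduce. Normalizing to wild type leaves this loss in the estimate, so an interface may rank first merely because it contains a vulnerable thiol.

Before ranking, test each pair alongside its two single mutants and wild type. Perfuse fresh cells with 1 µM copper sulfate for about 40 seconds, wash, and apply 10 mM DTT for one minute. Such mild exposure can link a pair while leaving control currents intact. A link produces a persistent, DTT-reversible change in the double mutant alone. The recipe rests on one pair and copper sensitivity varies among species, so begin with wild type and inspect the controls at every site.

Express each response as R, the current after treatment divided by that before. Calculate R_expected = R_single1 × R_single2 / R_wildtype, and rank by 1 − R_double / R_expected, using the reagent with the quietest controls. These are whole-cell effects, so a low rank can also reflect incomplete linking.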